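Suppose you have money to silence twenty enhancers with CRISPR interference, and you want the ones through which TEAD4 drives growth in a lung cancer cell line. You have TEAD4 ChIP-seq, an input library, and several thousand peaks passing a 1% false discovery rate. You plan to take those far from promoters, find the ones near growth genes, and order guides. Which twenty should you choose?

Before choosing any, get DNase-sensitive regions for that line or a close relative. Trim each peak to its strongest 250 bases, and keep it only if it overlaps one of those regions. TEAD4 occupies open chromatin, which is what justifies this step.

Why bother? Significance against input doesn't promise that a peak will validate. A quarter of your list, or more, may be inaccessible, and such peaks usually fail ChIP-qPCR. They're also mostly distal, so by hunting enhancers you concentrate them. Pick your twenty from the survivors, or you risk silencing places TEAD4 never bound.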